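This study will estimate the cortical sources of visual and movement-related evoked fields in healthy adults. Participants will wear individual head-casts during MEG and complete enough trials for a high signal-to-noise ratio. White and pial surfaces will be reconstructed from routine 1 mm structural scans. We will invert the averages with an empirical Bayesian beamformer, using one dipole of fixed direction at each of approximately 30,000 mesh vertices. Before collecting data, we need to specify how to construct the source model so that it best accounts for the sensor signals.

Dipoles will be oriented along link vectors, which join corresponding points on the white and pial surfaces. With this kind of recording and inversion, they fit better than decimated white-surface normals in almost all participants.

Since decimation distorts a mesh, it would be natural to recover normals from the full-resolution surface or average them across patches. Neither makes a meaningful difference to fit on the white surface, so we will omit both. Our own suspicion is that links succeed by lying closer to the direction of cortical columns, which can meet the boundaries obliquely. We are choosing them for their effect on fit.

For each participant, we will begin with dense surfaces in one-to-one vertex correspondence. We will remove about nine in ten pial vertices, leaving approximately 30,000, and then retain the identical set in the white surface. The reduced white mesh will inherit its triangles from the reduced pial mesh. The method depends on this pairing, which separate decimations would break, so processing will continue only after we confirm that both meshes share their original vertex indices and face lists.

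Sources will occupy the white vertices, the placement that best fits evoked responses overall. Writing w for a white position and p for its pial counterpart, we will assign the unit orientation (p − w)/‖p − w‖. We will use this direct connection in preference to variational vector fields, which do not dependably help at white vertices despite also using both boundaries.

Lead fields will be calculated afresh once the orientations are assigned. Our report will describe the advantage as a better account of the sensor data, which may or may not come with smaller localization errors. All primary analyses will apply the empirical Bayesian beamformer to white-vertex sources oriented along their links.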